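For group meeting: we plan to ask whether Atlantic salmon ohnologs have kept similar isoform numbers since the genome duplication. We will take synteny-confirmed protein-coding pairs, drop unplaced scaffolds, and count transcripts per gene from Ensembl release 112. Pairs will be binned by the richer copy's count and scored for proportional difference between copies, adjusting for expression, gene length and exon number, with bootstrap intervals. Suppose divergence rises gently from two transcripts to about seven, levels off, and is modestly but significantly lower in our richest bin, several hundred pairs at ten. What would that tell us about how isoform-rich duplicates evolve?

The tempting story is that isoform-rich duplicates are held in step, perhaps by dosage balance, so we should ask what else could bend the curve. Long, highly expressed genes collect more transcript models in both copies, but we already adjust for expression, length and exon number. Fragmented or mispaired genes could distort counts too, although requiring synteny and dropping unplaced scaffolds should remove most of those.

Could the arithmetic do it? If we divide by the richer copy's count, a pair in the two bin can differ by at most a half, while a pair at seven can differ by six sevenths. That could produce our gentle rise and plateau without any biology. It gives us no reason for a fall at ten, though.

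What is odd is that our richest bin is ten and still holds several hundred pairs. Transcript counts should trail away, with some genes at fifteen, twenty or more, and we have not pooled or trimmed anything. Salmon gene models come from automated annotation, which can limit how many transcripts it keeps per locus. A crowded final bin at a round number looks like such a limit. Copies with twelve and twenty-five real isoforms would both be recorded as ten and scored as identical, while six against twenty would become six against ten. That compression lands exactly where we see the dip. Our covariates cannot recover discarded transcripts, and bootstrapping would only put tight intervals around the bias.

We would therefore read the dip as a probable annotation ceiling, and draw no conclusion from it about constraint on isoform-rich duplicates. We are fairly confident, though the cap is still an inference. Before building the analysis, we will tabulate transcripts per gene across all protein-coding genes in this release, looking for a pile-up at ten and a cliff beyond it. If that appears, we will treat ten as "ten or more" and restrict our evolutionary claims to pairs with both copies below it.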